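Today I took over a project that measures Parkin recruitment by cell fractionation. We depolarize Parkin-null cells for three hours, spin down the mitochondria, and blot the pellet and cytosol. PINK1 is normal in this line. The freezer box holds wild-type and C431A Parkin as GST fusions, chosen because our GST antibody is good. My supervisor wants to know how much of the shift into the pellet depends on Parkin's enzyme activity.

Subtracting mutant from wild type looks easy, but first I need to ask what the tag does. GST is a dimer. Parkin ordinarily builds its own landing sites by depositing ubiquitin for PINK1 to phosphorylate, which is why HA- or GFP-tagged C431A recruits poorly. With a self-associating tag, the dead enzyme can collect on the little phospho-ubiquitin already available, probably by bringing partners along and perhaps by binding more tightly. That happens before I break the cells, so a blot inherits the problem. I could badly underestimate the role of catalysis.

1. I will clone HA-tagged wild type and C431A and run them beside both GST fusions at similar expression. Wild type alone would not show me any rescue.
2. I will add GST-C431A/A320R. Disrupting phospho-ubiquitin binding should remove the rescued signal, whereas nonspecific pelleting should persist.
3. I will give every construct vehicle or depolarizing treatment in three independent experiments.
4. I will blot equal cell equivalents with one Parkin antibody and check mitochondrial and cytosolic markers. I will calculate pellet divided by pellet plus cytosol, then subtract the vehicle value.
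5. I will answer my supervisor from the HA pair. The two C431A constructs will show what the tag contributes.
6. I will check by microscopy, scoring over 100 cells per condition in each experiment. The effect is known from imaging overexpressed protein in one line, and weakly bound protein could wash off my pellets.
7. I can check Parkin phosphorylation on a Phos-tag gel, though neither that nor pelleting would establish normal kinetics or mitophagy.

I will keep the self-associating design in mind for our E2 work. Oligomeric Ash-Parkin C431A with a tetrameric Azami-Green E2 uses the same multivalency to hold a brief interaction still long enough to image.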